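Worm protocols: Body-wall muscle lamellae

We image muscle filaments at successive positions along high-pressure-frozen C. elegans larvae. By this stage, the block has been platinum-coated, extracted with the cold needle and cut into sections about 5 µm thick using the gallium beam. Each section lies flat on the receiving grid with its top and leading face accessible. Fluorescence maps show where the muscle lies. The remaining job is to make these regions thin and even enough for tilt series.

Always protect the surface the beam enters first. Coating a rough face leaves gaps that cause curtains, which are thickness streaks along the milling direction. Simply polishing beforehand falls short even at low current, so step 2 matters most.

1. Confirm that all sections are firmly attached, since loose ones can shift during milling.
2. **Coat the tops before any polishing.** Set the grid perpendicular to the gas injector and apply organometallic platinum for about 20 seconds. These surfaces were inside the block when it was coated. Left bare, their irregularities probably become grooves in the face.
3. Set the grid perpendicular to the ion beam and polish each leading face through the cap. Use a cleaning cross-section at 30 kV and 1 nA, with a depth of about 4 µm, to remove coarse milling marks.
4. Inspect the faces, because the next layer will inherit any grooves. If you find some, check the cap before lowering the current.
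5. Return to about 10° and coat the faces for about 60 seconds. This is where the thinning beam will enter.
6. Mill to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA and 500 nm at 0.1 nA. Smaller currents give finer control.
7. Finish at 150–200 nm with 50 pA, overtilting by 0.4–0.8° so the rear thins evenly.
8. Look for a continuous, void-free platinum band by cryo-TEM. Streaks arising at gaps indicate faulty face preparation or coating.

This approach rests on qualitative evidence from plant roots on one instrument, and experience elsewhere is mixed. Verify it on a spare worm section, tuning the times until the cap outlasts polishing and a thin front layer outlasts thinning. It cannot repair poor vitrification and is untested for plasma beams or conventional on-grid milling.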